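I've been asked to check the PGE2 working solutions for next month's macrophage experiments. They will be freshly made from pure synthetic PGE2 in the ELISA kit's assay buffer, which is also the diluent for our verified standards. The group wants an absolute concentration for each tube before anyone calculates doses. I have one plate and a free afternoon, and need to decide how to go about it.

An absolute PGE2 value from an ELISA makes me stop and think. With one kit, supernatants from mouse bone marrow-derived macrophages given Pam3CSK4 for 24 hours read notably higher than they do by liquid chromatography with tandem mass spectrometry. That varies from lab to lab, so for supernatants I would check both methods with split samples and a known spike. The suggested explanations, neither proven, are that the antibody picks up other cyclooxygenase products or that standards or medium shift the calibration.

But these tubes will never have met a cell. They hold pure PGE2, so there are no related lipids to detect. The standards are verified and sit in the same buffer, so there is no calibration mismatch either. Whichever explanation applies to supernatants, it has nothing to act on here.

That leaves an ordinary assay:

1. I'll prepare a fresh dilution series of the verified standard in assay buffer.
2. I'll dilute each working solution in that buffer, choosing two or three dilutions expected to land near the middle of the curve.
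3. I'll load standards and samples in duplicate on the same plate, with the blanks and binding controls the kit specifies.
4. I'll follow the stated incubation, wash and development times, then read the plate.
5. I'll fit a four-parameter logistic curve, interpolate the wells within its working range, and multiply by the dilution factors.
6. I'll confirm that duplicates and corrected dilutions agree, and repeat any tube where they don't.

There is no reason to book the mass spectrometer for this job. I'll run the ELISA this afternoon and write the resulting PGE2 concentrations on the tubes.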